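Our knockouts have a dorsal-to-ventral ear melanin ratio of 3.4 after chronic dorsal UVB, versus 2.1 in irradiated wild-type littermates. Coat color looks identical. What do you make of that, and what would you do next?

It's a promising sign that the knockout changes the UV response, but I wouldn't call it increased tanning yet. A ratio of 3.4 versus 2.1 could come from about 60% more dorsal melanin, about 40% less ventral melanin, some of each, or a difference that was there before irradiation. Identical coats don't settle that, because follicular melanocytes are regulated differently from those in ear skin.

I'd start with the images you have. Plot dorsal and ventral melanin separately for each mouse, splitting epidermis from dermis and excluding follicles. Express it per millimeter of cartilage, since UV thickens the skin and distorts percent area. Score blind on about three spaced sections per ear, and check that the difference isn't driven by one cage, sex or staining batch.

Next, add sham-irradiated littermates of both genotypes. In C57BL/6J ears, chronic UVB can lower dermal melanin on the shaded face as it rises on the exposed one, with little change in the dermal total. Both your ratios may therefore overstate the gain, though other backgrounds and doses may behave differently. Six to eight mice per group is a reasonable start, adjusted for your variance. Test the genotype by UV interaction for each face and their sum, layer by layer, with the mouse as the unit, and log-transform any ratios.

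If dorsal melanin really rises more, count melanocytes with SOX10 or TRP1 alongside Fontana-Masson, using a red chromogen so pigment isn't mistaken for signal. More cells suggests proliferation or recruitment, which Ki67 co-staining at one to two weeks would help distinguish. Similar numbers points to more synthesis or slower clearance. If the excess is dermal, add F4/80 to look for melanophages.

I'd also check whether the knockouts are simply more injured. Measure ear thickness weekly, and stain for cyclobutane pyrimidine dimers immediately and 24 to 48 hours after a single dose to compare initial damage and repair.

If the ventral dermis falls further in knockouts, look at the dermal total and an early time course. Opposite changes with a steady total mean an altered distribution, though they don't prove that pigment crosses the cartilage. If unirradiated knockouts already differ, you have a baseline pigmentation phenotype. Save the opposite ear, if equally exposed, frozen for a chemical melanin assay, which gives you a check on the whole-ear total independent of thresholding.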